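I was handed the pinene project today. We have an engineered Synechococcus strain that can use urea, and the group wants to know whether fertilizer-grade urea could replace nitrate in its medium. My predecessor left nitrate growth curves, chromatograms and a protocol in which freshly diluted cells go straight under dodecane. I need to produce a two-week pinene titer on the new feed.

First I must retest dodecane tolerance on urea, since those nitrate curves cannot vouch for it. Thin Cyanothece cultures tolerate the solvent on nitrate yet suffer on urea, losing more product than prompt trapping saves. Whether Synechococcus does likewise is something I don't know. For both feeds, I'll overlay triplicates at zero hours, at 72 hours or not at all, and divide overlaid growth by growth without solvent. If early contact hurts, I'll let the cells establish first, provided total pinene per liter improves. Otherwise, the inherited timing can stay.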